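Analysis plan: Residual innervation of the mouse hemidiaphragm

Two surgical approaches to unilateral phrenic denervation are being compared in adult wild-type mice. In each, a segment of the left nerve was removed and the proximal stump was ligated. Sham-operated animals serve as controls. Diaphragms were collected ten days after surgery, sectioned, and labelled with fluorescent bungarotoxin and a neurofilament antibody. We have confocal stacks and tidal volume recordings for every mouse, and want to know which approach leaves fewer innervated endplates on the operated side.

The primary outcome will be the percentage of neurofilament-positive endplates. Such counts overstate preservation when tissue is taken while broken neurofilament still lies over the junction, as can occur within hours of antibody and complement injury. These muscles were collected ten days after nerve resection. Severed terminals in wild-type mice degenerate and are cleared within the first few days, so staining over an endplate can be read as innervation, and separate scoring of fragmentation is unnecessary.

An analyst unaware of the operation will choose at least 100 left-sided endplates per mouse using the receptor label only. A single threshold, established from background and sham tissue, will determine whether neurofilament overlies each one. The value for each animal will be 100 × positive endplates / endplates examined, and shams should approach 100%.

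We will estimate the difference between approaches and its confidence interval, treating mice as the experimental units. Tidal volume will be a supporting outcome. Positive endplates will be described as innervated, since the count does not distinguish spared axons from new sprouts.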